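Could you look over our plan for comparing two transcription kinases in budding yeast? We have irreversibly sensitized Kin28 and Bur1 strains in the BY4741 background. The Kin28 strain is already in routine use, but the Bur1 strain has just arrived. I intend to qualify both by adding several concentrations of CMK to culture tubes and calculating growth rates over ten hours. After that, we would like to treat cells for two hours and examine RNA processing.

Dosing once and fitting a growth rate is the usual test, but it assumes that inhibition lasts throughout the run. In liquid, phosphorylation can drop within 15 minutes and be partly back by 60–90 minutes, about one cell cycle. Sensitized Kin28 cells do arrest strongly in liquid, but a sound Bur1 strain may keep growing, even with a larger dose. You could wrongly conclude that only one construct works.

Qualify them as dilute spots on agar, where growth can stay blocked for days. The plate probably acts as a drug reservoir, although that has not been proved.

1. Prepare YPD plates with 10 µM CMK by diluting a 10 mM DMSO stock a thousandfold into cooled agar. Prepare vehicle plates with 0.1% DMSO.
2. Adjust both strains and BY4741 to the same density. Spot threefold serial dilutions in neighboring rows on each plate, making sure that the final spots yield distinct colonies.
3. Incubate at 30°C, imaging each day until the controls have clear colonies, usually on day two or three.
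4. Note colony size and how far along each row growth extends. Both kinases are essential, so expect growth on vehicle and little or none on CMK. BY4741 should show no difference. Use each strain's vehicle row as its reference, because sensitizing mutations can reduce kinase abundance or activity. Resolve borderline cases by varying CMK in the plates.
5. Treat log-phase cultures with 20 µM CMK and immunoblot a substrate of each kinase at zero and 15 minutes, then at intervals to 90 minutes. For Bur1, the phosphorylated Rpb1 linker is more specific than serine 2 of the C-terminal repeats.

Your two-hour experiment is likely to run into recovery. Either shorten it to about 15 minutes or try adding CMK again every 20–30 minutes, including in the parent. Other groups have had mixed results, and the redosing evidence is qualitative, so confirm by blot that inhibition holds until harvest.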